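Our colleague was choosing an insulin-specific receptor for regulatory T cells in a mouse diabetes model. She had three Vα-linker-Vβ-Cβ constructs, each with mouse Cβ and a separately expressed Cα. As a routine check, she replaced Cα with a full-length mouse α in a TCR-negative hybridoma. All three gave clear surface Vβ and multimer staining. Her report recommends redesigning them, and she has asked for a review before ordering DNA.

The redesign is premature. Nearly any α can rescue these constructs when neither has another partner, and mouse α pairs especially readily with mouse Cβ. That preference matters in a mouse host, but her assay omitted both competitors the engineered cells will contain.

She should repeat it with several α chains, adding a full-length nonparental β from a different Vβ family, and see how much construct Vβ staining remains above the construct alone. She should then supply α and Cα together, with and without β, and check that multimer binding stays strong. CD3 will be uninformative about mispairing because ordinary αβ receptors also display it.

Her multimer signal could also reflect simple borrowing of Cα. To detect Vα replacement, she needs a CDR3α point mutant that is expressed with Cα but cannot bind. Any binding restored by intact parental α then shows replacement.

Rejection should rest on mispairing that survives competition and exceeds replicate variation. Support for this approach is thin, so she should confirm in primary mouse cells, using mutant plus Cα as background.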